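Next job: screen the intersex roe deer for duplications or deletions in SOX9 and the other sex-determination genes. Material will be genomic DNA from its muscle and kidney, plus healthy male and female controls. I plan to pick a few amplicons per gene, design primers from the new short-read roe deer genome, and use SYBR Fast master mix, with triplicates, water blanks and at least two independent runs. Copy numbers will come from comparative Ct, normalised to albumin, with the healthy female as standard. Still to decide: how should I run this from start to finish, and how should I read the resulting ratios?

Comparative Ct measures target dosage relative to albumin and then to the healthy female, so anything the animals share divides out. A shared SOX9 pseudogene could not create a gain, although co-amplifying it would shrink a real one from 1.5 to 1.25. A processed copy unique to this deer would lack introns, so placing one primer of each pair in intronic or flanking sequence covers both cases.

I'll check primer uniqueness against the assembly, then confirm single melt peaks and matched efficiencies of about 90–110%. Each plate gets equal DNA inputs, roughly 10 ng per well, with albumin, both controls and blanks. Triplicates should agree within about 0.2 cycles.

For autosomal genes, 2^−ΔΔCt near 1 means two copies, 0.5 means one, 1.5 means three and 2 means four. The male should give 0.5 for X-linked genes and must be the standard for SRY. Three copies shift Ct by only 0.58 cycles, so I'll call a duplication or deletion when neighbouring amplicons agree across both tissues and both runs.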